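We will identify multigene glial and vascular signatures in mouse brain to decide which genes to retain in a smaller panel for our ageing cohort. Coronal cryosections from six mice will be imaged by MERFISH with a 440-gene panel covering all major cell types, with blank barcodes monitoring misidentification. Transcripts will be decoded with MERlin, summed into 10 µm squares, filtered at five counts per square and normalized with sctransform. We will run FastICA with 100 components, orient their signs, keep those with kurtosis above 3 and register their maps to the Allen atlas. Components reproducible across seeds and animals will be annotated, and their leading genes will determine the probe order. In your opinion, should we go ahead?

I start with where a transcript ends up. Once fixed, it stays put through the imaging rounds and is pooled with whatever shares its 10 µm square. Does such a square hold enough molecules for a signature to show? It will often contain only a fragment of a cell, and may pass the filter with five counts spread over 440 genes. Two markers of the same small glial cell may then seldom appear together. ICA needs that covariation to group them, and without it each sparse gene can look like an independent source.

Your checks could pass such components. A lone, spiky gene has high kurtosis, recurs across seeds and mice, and can give a convincing anatomical map. The genes ranked below it might be mostly noise, yet would enter the probe order. Larger squares would mix more cells, but ICA is built to separate mixtures, and a 40 µm square collects about sixteen times as many transcripts.

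I would go ahead with imaging but start the analysis at 40 µm. Compare widths of 10, 20, 40 and 60 µm, counting the genes whose loadings lie at least three standard deviations from each component's mean. Order probes from a width safely above where single-gene components multiply, at which glia and vessels still show several coherent markers.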